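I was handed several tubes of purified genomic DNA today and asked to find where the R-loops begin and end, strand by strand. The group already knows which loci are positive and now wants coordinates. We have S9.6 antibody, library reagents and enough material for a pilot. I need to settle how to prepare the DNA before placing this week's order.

Most people would start with a restriction digest, but my edges would then mostly be restriction sites. S1 is the next temptation, yet it can misplace junctions even in brief digests, and its stranded maps are less faithful. I need the displaced strand removed and the junctions cut with the hybrid still there to capture. So I'll order mung bean nuclease and use 5 U in 100 µl, overnight at 37 °C. Then I'll purify, sonicate, pull down, sequence single-stranded libraries and look for stacked read starts, checking placement on a known synthetic junction.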